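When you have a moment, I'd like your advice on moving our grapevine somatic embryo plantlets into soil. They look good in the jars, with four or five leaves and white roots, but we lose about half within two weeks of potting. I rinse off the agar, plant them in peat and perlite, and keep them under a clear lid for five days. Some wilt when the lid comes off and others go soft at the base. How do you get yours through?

Your best bet is a slower drop in humidity combined with a drier mix. Wilting suggests that five days is too short, since leaves formed in jars have little cuticle and close their stomata poorly. Soft bases suggest damping off in wet peat. I'd allow three to four weeks, as follows.

1. Loosen the jar lids for three to five days before potting. Choose plantlets with an active shoot tip and roots joined directly to the stem, as those arising from callus often fail.

2. Keep washing off all the agar, using lukewarm water, and remove any dead tissue.

3. Use small, clean pots of fresh or pasteurised peat and perlite, about 1:1 and limed to around pH 6. Wet it, drain it well and plant with the crown at the surface.

4. Keep them covered for a week at 22 to 25 °C, with 16 hour days at roughly 50 to 100 µmol/m²/s. Avoid direct sun, wipe the lid daily and leave no water in the tray.

5. Open the vents gradually during week two. In week three, remove the lid for half an hour and roughly double that daily, covering them again if they flag. Leave it off once a new leaf has expanded and stays firm all day.

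6. Water from below only when the pots feel lighter. Start quarter strength feed after two weeks, and raise the light gradually once they're uncovered.

Tip out the next few casualties. White roots and a firm base mean water stress, so slow the venting. Brown, mushy tissue means rot, so water less and remove affected pots. If rot persists, try a labelled damping off drench, such as propamocarb for Pythium, on a few plants first.

For valuable lines, keep a nodal cutting in culture as insurance and cover each pot with its own clear cup, so each plant can harden at its own pace.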